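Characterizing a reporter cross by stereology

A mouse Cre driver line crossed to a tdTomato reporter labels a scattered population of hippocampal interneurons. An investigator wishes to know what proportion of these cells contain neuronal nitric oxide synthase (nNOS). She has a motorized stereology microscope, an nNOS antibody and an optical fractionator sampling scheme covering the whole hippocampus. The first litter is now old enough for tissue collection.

Fix briefly in 1% paraformaldehyde (PFA), avoiding 4% even during perfusion. Routine 4% PFA probably masks nNOS epitopes and can hide about half the positive somata, which unbiased sampling cannot correct. Shortening the post-fix alone may not help. Because evidence is limited, stain 4% tissue alongside for comparison. For each mouse, report 100 × double-positive somata / all tdTomato-positive somata, stating the fixation. This is a lower bound, since some cells stain only in their processes. Lightly fixed pyramidal cells also stain, so they cannot serve as negative controls.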